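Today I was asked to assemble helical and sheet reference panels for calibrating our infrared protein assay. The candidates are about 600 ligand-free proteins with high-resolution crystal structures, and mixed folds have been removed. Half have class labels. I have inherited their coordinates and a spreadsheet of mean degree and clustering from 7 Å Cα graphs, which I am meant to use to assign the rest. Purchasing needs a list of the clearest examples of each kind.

The calibration depends on those assignments, and a 7 Å spreadsheet could put sheet proteins in my helical panel. At that reach the classes overlap heavily, probably because both are rich in triangles. I can keep the two descriptors, but I need tighter graphs. Around 5.5 Å, helices still close triangles and sheets mostly do not.

I'll regenerate the graphs from 5.0 to 8.5 Å with backbone links intact, checking every tenth of an ångström up to 6. Simply choosing the tightest would backfire, since at 5.0 Å clustering nearly vanishes and the classes can trade places.

Mean degree is twice the link count divided by the residue count. Clustering is the fraction of a residue's neighbour pairs that are linked, averaged over the protein. I'll fit a logistic model to both at each cutoff, select the cutoff within the labelled training families, and check both classes on families I left out. I'll also record which nearby cutoffs work.

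Only then will I score the unlabelled candidates and inspect the strongest before ordering.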